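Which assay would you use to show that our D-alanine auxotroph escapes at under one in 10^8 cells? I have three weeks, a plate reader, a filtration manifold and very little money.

I'd filter washed cells and count colonies without D-alanine, on both LB and osmoprotective agar. It's cheap, and the manifold makes washing easy. LB alone can give a false pass, probably because weak-walled escapees burst on it.

- For protective agar, autoclave 75 g/L brain-heart infusion with 20 g/L agar, separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, and mix equal volumes.
- Grow four to six cultures from separate colonies with 50 to 100 µg/mL D-alanine, then wash twice in saline.
- Plate serial dilutions on both agars with 200 µg/mL D-alanine to get viable counts.
- For each medium, filter about 10^9 cells per culture across five to ten 47 mm, 0.2 µm membranes, rinse, and lay them on unsupplemented agar. If membranes cost too much, spread about 10^8 cells per plate.
- Incubate bagged at the usual temperature, count on days two, four and seven, and restreak colonies on the same unsupplemented medium to confirm escape.
- Spike one loaded filter with about 50 parent cells to show that rare growers are recoverable.

Divide confirmed escapees by viable cells tested on each medium, and base your claim on the higher frequency. With zero colonies, the 95% upper limit is three divided by that total, so you need more than 3 × 10^8 cells, and 10^9 gives you room for a few colonies. Report each culture separately, since an early mutation can produce a jackpot.

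Use week one for a pilot and week two for the real run, leaving one spare. If crowded filters give background growth, load fewer cells. The plate reader is useful for a follow-up in your application's liquid medium, scoring the fraction of wells that grow, because escape can depend on the medium.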